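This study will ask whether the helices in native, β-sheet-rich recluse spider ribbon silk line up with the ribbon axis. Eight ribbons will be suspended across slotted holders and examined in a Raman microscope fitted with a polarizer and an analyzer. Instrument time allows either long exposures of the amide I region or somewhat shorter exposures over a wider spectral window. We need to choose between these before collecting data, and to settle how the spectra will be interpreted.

We will use the wider window. In this silk, helical amide I can lack any polarization preference while other helix-associated bands are polarized along the ribbon. Longer exposures would only measure that zero more precisely, and it could still reflect disorder, a particular tilt or opposing contributions.

1. We will record 1150–1750 cm⁻¹ from every ribbon, first with laser polarization and analyzer parallel to its axis, then with both perpendicular.

2. We will fit Gaussian–Lorentzian peaks whose positions, widths and shapes are common to both spectra. Amide I will have five, including the helical component at 1658 cm⁻¹, and amide III will initially have six. The region around 1416 cm⁻¹ will also be fitted.

3. Peak heights will give P = (I∥ − I⊥)/(I∥ + I⊥). The primary outcome will be the comparison of P at 1658, 1266 and 1416 cm⁻¹ across ribbons. The 1241 cm⁻¹ band cannot decide the question because it is also assigned to β-sheet.

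4. Each fit will be repeated 15 times from random starts, varying positions and widths by up to ±5 cm⁻¹, heights by up to 10% and Lorentzian content over 0–100%.

5. Because stable fits validate neither peak count nor assignments, we will also alter the number and widths of neighboring peaks. Polarization that is sensitive to these changes will count as inconclusive.

6. We will confirm that most coil bands have P near zero and that most β-sheet bands share a similar magnitude.

Clear polarization at 1658 cm⁻¹ will be read as helix alignment, and three values near zero as no detectable alignment. If only 1658 cm⁻¹ is near zero, aligned α- and 3₁-helices might be canceling, or aligned sheets, turns or side chains might be contributing to the other bands. In that event we will report orientation as unresolved and seek orientation-sensitive NMR or diffraction before claiming cancellation.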